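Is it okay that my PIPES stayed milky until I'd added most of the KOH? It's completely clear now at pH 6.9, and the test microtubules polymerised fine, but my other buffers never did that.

Yes, that's completely normal. PIPES free acid is barely soluble in water, so it stays a milky suspension until enough KOH has converted it to the soluble salt. Buffers such as Tris and HEPES dissolve readily before you adjust the pH, which is why you haven't seen it with others.

A clear solution at pH 6.9 that supports polymerisation is good to use. Filter it and keep it at 4°C, or freeze aliquots. Next time, you can speed things up by adding about 1.2 moles of KOH per mole of PIPES at the start, then titrating slowly once it's back at room temperature.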